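A yeast colony can grow without uracil while the spliced RNA that makes this possible barely shows on a gel. The cell simply needs very little. So two strains can both grow on your plate although one splices far worse than the other.

Now picture phages making clear spots in a sheet of bacteria. A defense gene can curb their multiplication with little change in the number of spots, probably because a few offspring per infection will do. In each case, success comes so cheaply that it says little about what was lost.

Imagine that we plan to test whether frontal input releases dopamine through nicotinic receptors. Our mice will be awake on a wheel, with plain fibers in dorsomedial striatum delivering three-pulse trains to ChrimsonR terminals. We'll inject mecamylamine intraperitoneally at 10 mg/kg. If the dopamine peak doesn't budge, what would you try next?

Ask first how cheaply that peak comes. Under artificial drive, a few free receptors might sustain it, as a little RNA sustains a colony. That's a hypothesis, but we do know that this dose can spare the optogenetic response while strongly cutting a visual one. Moving on to another transmitter would be premature.

Yeast workers can retune their reporter, but don't assume that retuning the laser will save you, and peripheral effects restrict the dose. Put the drug where you record. Implant optofluid cannulas, fibers with a drug channel, in new mice if necessary. Take a baseline, infuse 2 µg/µL at 0.06 µL/min for ten minutes, and repeat, with saline days for comparison. Expect about 60% of the response to go.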